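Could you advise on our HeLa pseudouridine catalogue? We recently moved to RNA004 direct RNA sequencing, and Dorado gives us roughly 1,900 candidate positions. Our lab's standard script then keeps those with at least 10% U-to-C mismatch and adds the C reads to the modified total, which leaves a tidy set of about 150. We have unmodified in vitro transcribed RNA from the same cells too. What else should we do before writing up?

Your script expects miscalls that RNA004 largely removes, so it can reject even fully modified sites. Return to all 1,900 and drop the mismatch filter. Stop adding C reads, which may reflect variants or mismapping. At positions with at least 20 reference-matching, classified reads, take the fraction Dorado calls modified and subtract that 9-mer's false-positive rate in your identically processed unmodified RNA. Keep scores reaching 20%, and label them high confidence only with independent evidence, such as HeLa chemical mapping. Findings elsewhere are mixed, so test a few contexts using modified and unmodified oligonucleotide pairs.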